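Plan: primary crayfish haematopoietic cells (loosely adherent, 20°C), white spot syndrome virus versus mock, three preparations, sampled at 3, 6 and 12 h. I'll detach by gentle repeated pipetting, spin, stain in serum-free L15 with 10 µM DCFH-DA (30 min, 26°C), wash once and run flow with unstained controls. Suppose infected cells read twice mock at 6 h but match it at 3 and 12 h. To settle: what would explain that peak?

DCFH-DA enters cells, is trapped after esterase cleavage, and fluoresces once oxidised. It reports general oxidant activity during the 30 minutes of staining, so each time point is a separate snapshot and the signal can fall again.

Could pipetting damage produce the peak? These cells are loosely attached and need little force, and ruptured cells retain dye poorly and mostly fall outside the intact-cell gate. Any mild handling stress is shared by mock and infected samples. To create a doubling, it would have to affect infected cells selectively at 6 h and then stop doing so at 12 h, when infection is further along. That is unlikely, and the matching values on either side argue against it.

If consistent across the three preparations, the peak is best explained by a transient, infection-induced rise in reactive oxygen species. As early viral gene expression proceeds, altered mitochondrial metabolism or host NADPH oxidase activity could raise oxidant production. By 12 h, production has subsided or antioxidant defences, including NADPH-supported glutathione recycling, have restored the balance.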